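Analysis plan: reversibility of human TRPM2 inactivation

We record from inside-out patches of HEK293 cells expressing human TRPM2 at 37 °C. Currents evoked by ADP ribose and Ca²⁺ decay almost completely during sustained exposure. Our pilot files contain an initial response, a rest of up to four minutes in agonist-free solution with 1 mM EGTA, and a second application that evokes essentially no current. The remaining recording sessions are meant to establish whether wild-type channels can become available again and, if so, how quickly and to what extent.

Recovery from Ca²⁺-promoted inactivation depends on how tightly the inactivated state holds Ca²⁺. Detailed balance requires that state to bind it more tightly than the active channel does, so the roughly 1 nM left by EGTA may keep it occupied. We expect a recovery rate of about k₀/(1 + [Ca²⁺]/K), where k₀ is the rate without Ca²⁺ and K is the inactivated state's apparent dissociation constant. The pilot files therefore cannot establish irreversibility.

1. We will lower free Ca²⁺ to low picomolar levels with a wash of 140 mM Na-gluconate, 10 mM PIPES and 10 mM CDTA, adjusted to pH 7.1 with NaOH. It will contain no Mg²⁺, which competes for CDTA, and no ADP ribose, which stabilizes the Ca²⁺-bound inactivated state.

2. All bath solutions will include 10 µM dioctanoyl-PIP₂ to maintain PIP₂ and 200 µM AMP to block TRPM4-like currents. The pipette will be buffered with 1 mM EGTA.

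3. We will inactivate with 32 µM ADP ribose and about 110 µM free Ca²⁺, then wash, sampling from ten seconds to several minutes. Probes will be a few rapidly exchanged agonist pulses of 1–2 s, because recovered channels inactivate again unusually quickly.

4. Peaks will be normalized to the initial response and fitted against cumulative wash time, excluding pulses. We will report both the time constant and the plateau, expecting only partial recovery.

5. Control patches will receive EGTA and then CDTA for equal periods. Recovery only after CDTA will count as support for Ca²⁺ trapping. Zebrafish TRPM2 will be the positive control.

Our report will state that existing human evidence is qualitative, that picomolar levels are calculated from 25 °C constants, and that CDTA might also remove structural metals. We will not infer recovery in living cells, where Ca²⁺ is far higher.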